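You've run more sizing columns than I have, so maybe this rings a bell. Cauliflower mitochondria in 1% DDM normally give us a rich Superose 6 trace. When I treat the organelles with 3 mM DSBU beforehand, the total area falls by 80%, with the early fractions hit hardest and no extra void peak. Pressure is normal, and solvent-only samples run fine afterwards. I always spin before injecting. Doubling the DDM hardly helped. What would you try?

I'd lower the DSBU first. You have probably cross-linked the mitochondria into a network that DDM can't disperse, and are discarding it in the spin before injection. That explains the missing large species, the absent void peak and why extra detergent barely helps.

Try 0, 0.1, 0.25, 0.5, 1 and 3 mM at a fixed protein concentration, say 1 mg/mL, with equal DMSO throughout. React for 15 to 30 minutes at room temperature, quench with 50 mM Tris for 15 minutes, and solubilise as usual. Run equivalent portions of total, supernatant and pellet on SDS-PAGE. Protein shifting into the pellet with dose, often sticking in the wells, confirms it. Take the highest dose that retains roughly 80% of the control's soluble protein while still showing cross-linked bands.

If you don't need activity, also extract the 0 and 1 mM samples with 1% SDS for 20 minutes at room temperature. SDS can release large assemblies that DDM leaves behind, while the cross-links hold them together. This is uncertain for mitochondria, so check that early peaks return, and only with DSBU. Run the column at room temperature in potassium-free buffer with 0.1% SDS, and treat sizes as apparent.

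If the total is already low, you are losing organelles during the extra washes, so check those supernatants. If the extract is rich but the trace stays weak, assay before and after any filter, then check column recovery, although normal pressure and good later runs make trapping unlikely.

Should no dose work, solubilise in DDM first and cross-link the extract or column fractions, accepting that weak partners may be lost. Keep the 3 mM pellet too, since you can digest it in urea and still look for cross-linked peptides.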